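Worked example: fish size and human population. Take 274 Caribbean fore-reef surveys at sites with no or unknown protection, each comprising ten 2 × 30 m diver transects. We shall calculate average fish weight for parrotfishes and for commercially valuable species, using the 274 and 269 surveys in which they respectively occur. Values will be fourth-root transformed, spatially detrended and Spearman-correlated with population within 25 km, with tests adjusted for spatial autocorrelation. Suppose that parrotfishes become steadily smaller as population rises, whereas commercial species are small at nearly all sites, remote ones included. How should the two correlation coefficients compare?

Your two samples differ slightly, and dropping surveys without commercial fish could remove the most depleted reefs. However, that is five of 274, under 2%. It would probably move the coefficient by a few hundredths at most, against a rough sampling uncertainty of 0.06, or more with autocorrelation. Mean weight is also undefined where no fish occur, so exclusion is appropriate.

The more important limit is that commercial fish size has already bottomed out. Spearman correlation can detect even a tiny decline if the ordering is consistent, but each survey covers only 600 m². One large grouper can shift the mean more than any remaining population effect, so ranks will mostly reflect noise and habitat.

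Detrending could remove some real parrotfish signal, but population within 25 km varies sharply between neighbouring coasts, so much of that contrast should survive.

You should see a clearly negative coefficient for parrotfishes and a weaker one, probably near zero, for commercial species. That makes parrotfish size the better indicator along this gradient. It does not show that commercial species are unaffected, since uniformly small fish are consistent with depletion even at remote sites.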